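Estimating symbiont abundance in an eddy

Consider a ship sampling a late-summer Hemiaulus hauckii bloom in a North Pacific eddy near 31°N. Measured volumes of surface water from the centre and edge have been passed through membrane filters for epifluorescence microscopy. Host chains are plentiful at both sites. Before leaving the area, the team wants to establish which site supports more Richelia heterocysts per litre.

Counting orange trichomes on filters can miss virtually this entire association, because the symbionts may fluoresce red like chloroplasts and be hidden by the membrane. Use the filters for host abundance. At each site, gently net live cells, count them on glass, then crush them slightly and disperse their contents. Using optics that pass red emission, identify Richelia as trichomes with terminal heterocysts, regardless of colour. Multiply hosts per litre by the fraction of scored hosts that are positive and by mean heterocysts per positive host. The evidence is regional, so compare preparations locally.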